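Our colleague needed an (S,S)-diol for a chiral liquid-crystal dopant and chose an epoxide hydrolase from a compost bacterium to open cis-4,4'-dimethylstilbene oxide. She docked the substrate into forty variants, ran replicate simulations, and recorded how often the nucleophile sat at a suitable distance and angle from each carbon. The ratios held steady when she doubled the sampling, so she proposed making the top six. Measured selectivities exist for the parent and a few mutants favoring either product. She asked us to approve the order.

Calculate the energies of the two competing transition states before ordering anything. Her steady ratios show that the sampling converged, but with an aryl group on each reacting carbon they establish neither the enantiomeric excess nor its sign. A classical simulation keeps the nucleophile outside bonding range. It therefore misses the crowding that develops during attack and the stabilization a properly turned ring provides. The substrate's symmetry is no protection, because the pocket holds the two rings differently.

The work should be redone as follows.

1. Reopen the list of forty and retain as many as the budget allows, disregarding the counts.
2. Extract roughly 300–350 atoms per variant, covering substrate, nucleophile, catalytic machinery and surrounding side chains. Set protonation from the mechanism, cap severed bonds with hydrogens, and freeze selected boundary atoms.
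3. Locate the reactant complex and both transition states at B3LYP-D3(BJ)/6-31G(d,p), starting from several substrate orientations.
4. Compute frequencies, zero-point energies and SMD solvation with dielectric constant 4 at the same level. Apply both corrections to 6-311+G(2d,2p) single points.
5. Evaluate ΔΔE = E(R,R-forming) − E(S,S-forming) and ee ≈ tanh(ΔΔE/2RT).
6. Put the characterized enzymes through this procedure ahead of the new ones. Insist that their opposite preferences are reproduced, and let the errors determine which gaps are indistinguishable.
7. Inspect each transition state for side-chain clashes, attacking oxygen to ring hydrogen contacts under about 2.7 Å, and attack angles strained away from about 145°. Check the dihedral between the epoxide C–C bond and the attacked carbon's ring, ideally near zero. None of these explains every variant, so energies decide the ranking.
8. Select large positive gaps with accessible barriers above the reactant complex.

Her report should note that support for cluster predictions is limited and retrospective. Gaps can be off by around 5 kJ/mol, sometimes more, so the chosen variants still need chiral analysis.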